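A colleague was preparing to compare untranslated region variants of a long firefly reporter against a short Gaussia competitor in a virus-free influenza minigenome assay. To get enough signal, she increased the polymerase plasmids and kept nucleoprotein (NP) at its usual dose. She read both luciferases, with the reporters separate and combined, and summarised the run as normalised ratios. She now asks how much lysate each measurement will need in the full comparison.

The natural first move is to multiply the old firefly signal by the fold change in the ratio and adjust the lysate accordingly. That could leave her measuring background. Her ratio is R = (F together / G together) / (F alone / G alone), with F for firefly and G for Gaussia, so it can rise when F alone falls. Extra polymerase without NP can produce just such an improvement while lowering output, particularly from the long reporter.

She should reopen all four raw readings and divide each by its baseline counterpart. Next she should pilot baseline, added NP, added polymerase and both, keeping total DNA fixed and again running single and paired reporters. Proportional scaling of all four plasmids is the likeliest route to rescue, even if NP seemed unnecessary before.

The lysate volume should come from replicated raw firefly readings in paired wells, with a clear margin above background. Evidence for this pattern is limited to one system, and untranslated regions may alter it, so the pilot should include her variants.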